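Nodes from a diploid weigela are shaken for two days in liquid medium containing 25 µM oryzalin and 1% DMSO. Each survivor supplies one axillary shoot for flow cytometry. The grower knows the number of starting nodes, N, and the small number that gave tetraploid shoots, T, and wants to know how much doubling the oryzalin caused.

Let b be the tetraploid yield from shaking with solvent alone, which can exceed zero, and d the net change from adding oryzalin. Then T/N estimates b + d, so a low yield could be all b.

Because b is poorly known, measure it. Handle M nodes identically without oryzalin, with M close to N, and screen their ploidy. If C give tetraploids, C/M estimates b, so

d ≈ T/N − C/M.

Credit oryzalin only if this difference's confidence interval lies above zero. Even C = 0 allows b up to roughly 3/M.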